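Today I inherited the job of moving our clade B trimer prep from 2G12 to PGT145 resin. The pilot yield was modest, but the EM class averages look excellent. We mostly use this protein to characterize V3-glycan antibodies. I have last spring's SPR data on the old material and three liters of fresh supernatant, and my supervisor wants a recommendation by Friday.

Above all, I need to split this supernatant between the two resins and compare binding across the whole trimer. Last spring's data would mix harvest effects with column effects, and excellent EM only tells me about shape. PGT145 grips the apex, but it pulls out entire molecules whose glycans may also be unusual around V3. The modest yield makes me take that seriously.

Both eluates will get the same size exclusion and the same capture level on the chip. I will run PGT121 first, followed by CD4-site, apex, interface, fusion-peptide and gp41 antibodies. I must resist dividing everything by VRC01, since it could drop too. From Fab titrations, I will work out stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass), keeping dissociation as a separate readout.

My guess is that PGT121 and VRC01 will fall with PGT145, though the evidence is too narrow to assume that for our genotype. If V3-glycan binding does fall, I will recommend keeping 2G12 and send both samples for glycopeptide analysis.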